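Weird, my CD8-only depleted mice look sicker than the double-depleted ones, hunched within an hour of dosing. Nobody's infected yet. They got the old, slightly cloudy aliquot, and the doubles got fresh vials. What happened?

The cloudy aliquot is almost certainly responsible, since the doubles tolerated fresh anti-CD8. Stop using it and call your vet now. Keep the mice warm, provide wet food, and check them at least hourly at first. Labored breathing, marked hypothermia or unresponsiveness calls for euthanasia under your protocol.

The likely causes, in order, are:

1. Bacterial contamination or endotoxin. This fits both the cloudiness and the timing. Endotoxin illness usually eases within a day or two, whereas live bacteria can cause worsening peritonitis. Replace the aliquot, because filtering won't remove endotoxin.
2. Aggregated antibody. Freeze-thawing or long storage produces aggregates that can trigger a rapid reaction, often resolving within hours. Use fresh stock, stored undiluted as the datasheet directs.
3. The wrong formulation. An old tube could hold an azide-containing staining antibody, so check its origin and use only in vivo grade material.

To tell them apart, spin a little and examine the pellet under a microscope for bacteria or amorphous precipitate. Plate some on blood agar overnight, and run an LAL assay if you can, since a sterile culture doesn't exclude endotoxin.

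I'd replace these mice even if they recover, because inflammation in just one arm would confound your infection. If you can't, wait until they've been back to normal for a week, then redose all arms with fresh antibody and confirm depletion before infecting.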